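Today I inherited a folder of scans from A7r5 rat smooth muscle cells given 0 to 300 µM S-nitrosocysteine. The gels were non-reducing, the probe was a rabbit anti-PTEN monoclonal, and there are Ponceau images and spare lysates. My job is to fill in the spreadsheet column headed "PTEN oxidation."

I should not trust oxidized/(oxidized + reduced) yet. This treatment can leave oxidized PTEN that the antibody largely misses, making that fraction too small. Instead, I'll track the disappearing reduced band: R is its intensity over lane Ponceau, and my column becomes percent loss, 100 × (1 − R_dose/R_untreated).

Fading could also mean degradation, and antibodies may differ, so I'll split the spare lysates among vehicle, 20 mM DTT and 20 mM ascorbate. Full return with DTT means reversible oxidation. If demonstrably active ascorbate does nothing, I'll favor a disulfide.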